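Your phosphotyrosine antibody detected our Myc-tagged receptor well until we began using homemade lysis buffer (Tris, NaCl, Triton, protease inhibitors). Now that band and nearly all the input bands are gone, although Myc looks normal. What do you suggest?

The likeliest cause is that your homemade buffer has no phosphatase inhibitors, which many commercial buffers include. Tyrosine phosphatases remain active in Triton lysates and can strip phosphotyrosine within minutes, even on ice. That would explain why the receptor and input bands disappeared together while Myc stayed normal.

Add 1 mM activated sodium orthovanadate just before use, or a phosphatase inhibitor cocktail that explicitly covers tyrosine phosphatases. You can also include 10 mM sodium fluoride and 10 mM beta-glycerophosphate, but these mainly protect serine and threonine sites and won't replace vanadate. Rinse the cells quickly in ice-cold buffer, keep everything cold, and include vanadate in any immunoprecipitation washes. You'll need fresh lysates, as the existing ones can't be rescued.

To activate orthovanadate, prepare a 100 to 200 mM stock, adjust it to pH 10, and boil until the yellow solution turns colorless. Cool it, readjust the pH, and repeat until it stays colorless at pH 10. Store it in aliquots at -20°C.

The quickest check is to lyse identically stimulated cells in your buffer with and without vanadate, and a third dish directly in hot SDS sample buffer. Run these beside an old lysate that worked, if you have one. Signal in the vanadate and SDS lanes confirms the diagnosis. If only the SDS lysis restores it, make fresh vanadate and shorten the handling time.

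If all the new samples are blank, treat cells with freshly prepared 100 µM pervanadate for 10 minutes as a positive control, which should give a strong ladder of bands. A good signal there points to your stimulation, so check the ligand and timing. If that control is blank too, use a fresh antibody dilution and secondary, and block with 3 to 5% BSA in TBST, since milk can interfere with phosphotyrosine detection. Should it still fail, send us the lot number and blot images so we can investigate the antibody.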